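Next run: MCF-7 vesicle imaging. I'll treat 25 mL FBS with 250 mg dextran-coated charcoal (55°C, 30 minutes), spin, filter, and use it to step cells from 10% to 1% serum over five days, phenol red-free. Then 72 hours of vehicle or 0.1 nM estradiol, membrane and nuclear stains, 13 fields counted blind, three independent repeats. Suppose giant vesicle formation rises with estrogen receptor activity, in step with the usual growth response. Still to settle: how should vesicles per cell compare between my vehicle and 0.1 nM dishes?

Charcoal adsorbs steroids, and 10 mg/mL with heating should remove most of the estradiol. Could the remainder keep my controls stimulated? Untreated FBS contains very roughly 0.1 nM or less, so 90% removal followed by dilution to 1% leaves about 0.1 pM, a thousandth of my dose and well below the low picomolar range for half-maximal growth. Five days of medium changes without phenol red should also deplete cellular carryover enough to leave ample room for a response.

Meanwhile, 0.1 nM is near maximal for MCF-7 growth, and 72 hours is long enough to act. The estradiol dishes should show clearly more vesicles per cell than vehicle, which should sit at a low baseline.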